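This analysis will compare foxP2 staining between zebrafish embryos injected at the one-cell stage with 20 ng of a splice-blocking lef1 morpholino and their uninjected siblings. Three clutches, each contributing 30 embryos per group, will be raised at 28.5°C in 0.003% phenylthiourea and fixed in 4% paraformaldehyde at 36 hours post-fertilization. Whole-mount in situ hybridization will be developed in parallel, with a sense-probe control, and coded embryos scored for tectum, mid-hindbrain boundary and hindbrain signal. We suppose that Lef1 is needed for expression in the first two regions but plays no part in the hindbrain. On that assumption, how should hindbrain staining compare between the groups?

The hindbrain signal depends on foxP2-expressing cells being born, surviving to 36 hours, and holding transcript for the probe to find. The assumption removes Lef1 from that chain, but the morpholino can affect it by other routes.

Injected at the one-cell stage, the oligo spreads to essentially every cell, including the hindbrain, and is scarcely degraded. Twenty nanograms is roughly 2 picomoles, or on the order of 10 μM averaged over the embryo. Only a tiny fraction can be occupied by lef1 pre-mRNA, leaving the rest available for unintended interactions. Typical doses are a few nanograms, and at 20 ng off-target effects are common, especially p53-dependent neural apoptosis and developmental delay. Apoptosis removes hindbrain cells along with their transcripts, while delay leaves fewer differentiated neurons at a time when foxP2 expression is still developing. Losing a modest share of the cells, or a few hours of development, could visibly alter the pattern. The severity depends on the sequence, but at this dose an effect is more likely than not, and uninjected siblings experience none of it.

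The later steps are less troubling. Phenylthiourea, fixation and colour development are shared, so they should not create a group difference, although saturated staining could conceal one. The sense probe reports background and says nothing about missing cells.

Hindbrain staining will therefore probably be present but weaker or less extensive in the morphants, even though Lef1 has no role there. Equal staining is the expectation only for a nontoxic knockdown, and toxicity could also exaggerate losses in the tectum and boundary. The dose should be titrated to the lowest that disrupts splicing by RT-PCR, with a dose-matched control morpholino, morphological staging, and a cell-death stain or p53 co-knockdown. A lef1 mutant would give the cleanest comparison, and should show unchanged hindbrain staining.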